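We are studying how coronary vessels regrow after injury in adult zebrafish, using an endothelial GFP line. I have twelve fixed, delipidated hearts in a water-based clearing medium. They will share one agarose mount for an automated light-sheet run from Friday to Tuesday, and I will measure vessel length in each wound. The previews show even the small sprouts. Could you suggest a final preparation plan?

Supplement your medium with EDTP, sold as Quadrol, at 1 g per 99 g. Otherwise Tuesday's hearts may appear to have fewer sprouts than Friday's, because GFP dims at room temperature even in a compatible medium with the shutter closed. EDTP reduces that dimming, modestly slows bleaching and can lift brightness by a third or more.

Start with spare tissue, since your medium may behave differently and there are few firm numbers on protection over days. Prepare slices with EDTP, without it, and without it at matched pH. Once they equilibrate, run the weekend schedule and divide each ending intensity by its starting value, subtracting background from both. Leave some fields unexposed in between to isolate storage loss, and check for size changes.

If retention improves, remeasure the refractive index and equilibrate the hearts in darkness at 25 °C, changing the medium daily. Make both the 2% agarose and the bath with supplemented medium, because a plain bath would draw the additive out. Keep illumination low, and scan the first heart again on Tuesday.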